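When a result disappoints, how do we know which step to repair? In Golgi-Cox staining of thawed brain, few visible neurons may suggest that the stain needs warming to penetrate. But warmth speeds the unfixed tissue's self-digestion, and an ice-water bath reveals more neurons.

Likewise, a weak oxidative burst in cattle neutrophils may suggest poor immunity. If the blood has spent a working day refrigerated, however, these short-lived cells are already dying, and the remedy is earlier isolation. In each case the specimen deteriorates while it waits, and the obvious diagnosis points elsewhere.

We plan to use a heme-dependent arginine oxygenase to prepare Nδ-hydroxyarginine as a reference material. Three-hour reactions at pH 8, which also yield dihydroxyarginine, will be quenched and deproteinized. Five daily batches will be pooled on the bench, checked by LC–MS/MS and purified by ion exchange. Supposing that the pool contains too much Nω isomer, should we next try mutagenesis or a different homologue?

Both options blame the enzyme, although the pool, like the brain and the blood, has had time to change. Its perishable component is dihydroxyarginine, and its decay probably creates the very impurity at issue. Months could be spent improving an enzyme that is already selective. The parallels cannot tell us whether chilling would help, since it protects the brain tissue but fails to preserve the neutrophils.

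The next experiment should rest on the fact that Nδ,Nω-dihydroxyarginine can revert to monohydroxyarginine with no enzyme present. Analyze one batch immediately after protein removal, using fragments checked against standards to distinguish the isomers. Leave it at room temperature with an internal standard and measure again after hours, a day and a week. If the Nω isomer climbs as dihydroxyarginine falls, try purifying each batch at once and stopping reactions before much double hydroxylation occurs. Judge the enzyme's selectivity from fresh, early samples before replacing it.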